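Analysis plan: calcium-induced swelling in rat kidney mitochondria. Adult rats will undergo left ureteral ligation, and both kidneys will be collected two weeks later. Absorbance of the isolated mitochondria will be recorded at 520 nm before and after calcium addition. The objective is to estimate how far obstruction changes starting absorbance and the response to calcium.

The natural first choice is a paired test of left against right, but this removes any change common to both. In mice, mitochondria from the unligated side can be markedly impaired at two weeks. Rats need their own check, so we will include concurrent sham-operated animals, assayed alongside at matched protein concentration. For each outcome, the primary estimate will be ligated minus sham. Unligated minus sham and the paired difference will be secondary, all with 95% confidence intervals. Agreement between sides will not be interpreted as absence of injury.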